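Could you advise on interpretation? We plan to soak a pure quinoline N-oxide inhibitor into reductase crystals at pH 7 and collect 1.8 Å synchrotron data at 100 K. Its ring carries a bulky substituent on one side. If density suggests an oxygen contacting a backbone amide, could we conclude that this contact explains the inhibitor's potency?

Most people would fear a flipped ring, but your bulky substituent should fix the orientation at that resolution.

My concern is that you are observing a delicate group by aggressive means, which can generate the very feature you then interpret. In one chromosome stain, strongly acidic fixative produces false signal, probably by breaking the DNA it should preserve.

Your beam may similarly alter your ligand. Quinoline N-oxide oxygen can relocate to a neighbouring carbon, probably under irradiation, so the contact might belong to a 2-quinolone that your potency assay never contained.

Stock purity cannot settle this. Use omit density, with site waters removed, to establish where the oxygen is attached. If carbon is plausible, refine both isomers under their own restraints and compare local difference peaks. Deposit the supported one and report what you soaked. If the oxygen has moved, don't use its contact to explain potency.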